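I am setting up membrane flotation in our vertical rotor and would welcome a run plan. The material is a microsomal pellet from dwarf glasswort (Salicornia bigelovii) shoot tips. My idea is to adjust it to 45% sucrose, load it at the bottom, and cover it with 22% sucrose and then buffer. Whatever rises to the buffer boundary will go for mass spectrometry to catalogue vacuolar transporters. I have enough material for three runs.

Membranes move toward their own buoyant density whether they start at the top or the bottom of a tube. Tonoplast from these shoots appears to lie near 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose. Most would therefore stall beneath your 22% layer and never reach the boundary you plan to sample. That range is only an estimate, so spend your first run checking it.

1. Load the sample beneath a continuous 20–45% gradient and spin to equilibrium at 4°C. About 14 hours at 100,000 × g is a reasonable starting point.
2. Unload twelve equal fractions and read each on a refractometer.
3. Probe all of them for V-ATPase, P-type H⁺-ATPase and PsbA, plus endoplasmic reticulum and mitochondrial markers, since denser fractions risk more contamination.
4. Divide each fraction's V-ATPase amount by the sum across fractions. A clean upper band may contain very little of the total.
5. For the remaining runs, keep the buffers unchanged. Overlay the sample with sucrose slightly denser than the V-ATPase peak, then sucrose slightly lighter. Send the band between those two layers for mass spectrometry.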